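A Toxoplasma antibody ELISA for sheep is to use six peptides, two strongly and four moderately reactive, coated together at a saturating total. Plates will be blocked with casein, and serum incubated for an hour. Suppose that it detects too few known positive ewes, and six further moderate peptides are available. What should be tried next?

Several ingredients already occupy a space that cannot grow. Under that constraint, each may deliver less than its amount suggests. Cells given extra cystine transporter, for example, tend to import less than expected, probably because it competes for a partner that brings it to the surface.

Here the scarce item is well surface. The missed ewes may recognise peptides already present, and six more would thin those further.

In human assays, mixing typically lowers signal below the best single peptide's even when antigen is plentiful, probably by preventing two-armed antibody binding. Strong peptides cope much better than moderate ones. Small mixtures behave differently in different labs, so test whether this applies to sheep.

Try the two strong peptides together, each at half the total. Run this pair, the original mixture and all six separate wells on the same sera, including missed ewes. Give each mixture its own cutoff from negative sheep, and compare at matched specificity. If only separate wells recover the ewes, keep those or seek stronger epitopes.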